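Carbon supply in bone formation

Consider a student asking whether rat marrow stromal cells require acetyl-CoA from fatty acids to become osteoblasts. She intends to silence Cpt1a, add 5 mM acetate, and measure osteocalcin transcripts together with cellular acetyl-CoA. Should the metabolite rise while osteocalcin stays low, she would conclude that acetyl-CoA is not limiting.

That inference holds only if acetate leaves differentiation unharmed. In mouse airway epithelium, this concentration reduces maturation markers on its own, even at corrected pH. If marrow cells behave likewise, acetate could relieve a true shortage and still hold osteocalcin down.

Laboratories obtain differing responses, so her first task is to compare acetate with a pH- and sodium-matched vehicle in unsilenced cells. At least three independent cultures should include this pair, silenced cells with and without acetate, and a day 0 sample. If acetate is suppressive, a reduced dose may help. She should repeat the rescue at a dose that preserves osteocalcin, and measure acetyl-CoA last.

A complementary experiment leaves Cpt1a intact and inhibits SLC25A1 or ATP citrate lyase, limiting cytosolic acetyl-CoA. Such interference can diminish airway ciliation. Unchanged osteocalcin becomes meaningful once depletion is demonstrated, for example by histone acetylation, and knockdown or BMS-303141 has been tried.

She should postpone the metabolite assay and begin by giving acetate to her control cells.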